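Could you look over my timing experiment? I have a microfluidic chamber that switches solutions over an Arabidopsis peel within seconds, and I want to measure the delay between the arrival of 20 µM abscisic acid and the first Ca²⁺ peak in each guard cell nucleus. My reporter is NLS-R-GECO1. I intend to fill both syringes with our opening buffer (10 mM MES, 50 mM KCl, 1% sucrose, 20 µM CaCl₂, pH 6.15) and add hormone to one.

Your delays could come out falsely short, because the first peak may have nothing to do with the hormone. Just 20 µM CaCl₂ can set these nuclei fluctuating, and 50 mM KCl does not prevent it.

Use your present buffer only to open the stomata. Fill both syringes from a batch lacking CaCl₂, collect five minutes of baseline, then switch to the hormone syringe. Support for this comes from a single laboratory, so try full-length mock switches in both recipes, and make sure the hormone still acts without added calcium.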